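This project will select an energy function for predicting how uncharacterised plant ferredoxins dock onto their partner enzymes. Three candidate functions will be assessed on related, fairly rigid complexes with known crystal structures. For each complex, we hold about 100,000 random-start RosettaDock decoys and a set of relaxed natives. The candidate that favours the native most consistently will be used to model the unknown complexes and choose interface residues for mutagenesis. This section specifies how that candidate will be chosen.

Before ranking candidates, we will generate new competitors by low-resolution replica exchange. Existing decoys may omit deeper false funnels, allowing a faulty function to win and misdirect the mutagenesis. Further polishing or split-run agreement cannot exclude unvisited basins. Each complex will receive four independent three-temperature simulations. Excluding the hottest level and interchain scores above +10, all poses will be refined under each candidate, identically to the natives. Provisional passes will require repeated unbinding and rebinding, agreement between simulations, and a clearly lowest native basin. Clearly deeper rivals will count as failures, and remaining cases as inconclusive.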